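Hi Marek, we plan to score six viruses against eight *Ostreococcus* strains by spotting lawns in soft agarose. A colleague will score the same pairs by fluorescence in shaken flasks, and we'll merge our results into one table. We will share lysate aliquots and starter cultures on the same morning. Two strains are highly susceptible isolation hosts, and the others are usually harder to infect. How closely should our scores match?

Drift between stocks would be the usual concern, but sharing material on the day takes care of that.

You are, however, treating two procedures as readings of one fixed property. When procedures differ in both growth conditions and what counts as a response, they can disagree consistently without anyone making a mistake.

Expect agreement on the isolation hosts and on most pairs overall. Mismatches are likeliest among the harder strains, mainly with clearing on your lawns and no collapse in the flasks. Discarding those as errors would shrink the host ranges.

Lytic range in *Ostreococcus* depends on assay format, and the cause is unsettled. Occasionally only the flask is positive, so neither of you holds the reference answer. Complete both tests for every pair under the same light and temperature, reading lawns at seven days and flasks through fifteen. Repeat mismatches with a dilution series, where discrete plaques would indicate propagation. Instead of merging scores, keep two columns and label reproducible differences assay-dependent.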